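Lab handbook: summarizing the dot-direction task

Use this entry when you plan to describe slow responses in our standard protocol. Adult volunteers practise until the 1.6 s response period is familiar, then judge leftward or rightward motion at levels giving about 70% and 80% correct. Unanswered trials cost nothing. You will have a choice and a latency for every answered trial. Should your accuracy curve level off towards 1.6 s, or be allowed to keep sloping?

Let it slope. Estimated accuracy in this kind of task can drop to around chance by the deadline at both levels, which an imposed plateau would hide.

1. Tally omissions and graph accuracy by latency with confidence intervals. Findings vary between labs, so neither ending can be presumed.
2. Do not take rare omissions as reassurance. Volunteers may stay within the period by relaxing their criterion or by guessing late.
3. Fit a two-segment logistic curve to each person's trials, keeping the first slope ≥0 and trying breakpoints every 10 ms up to 1 s. This frees the late slope, though it assumes gradual change.
4. Repeat that fit on simulated fixed-bound data, because extrapolating from few late trials might reach chance falsely.
5. Compare fixed-bound and rising-urgency models, both with drift variability, on omissions, late accuracy and BIC. Urgency is not an established winner when misses are free.
6. Keep fixed bounds if they match the data with similar BIC. Given fewer misses or a sharper drop, test urgency against timed guessing and add untimed blocks. If late trials are too few, leave the endpoint unreported.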